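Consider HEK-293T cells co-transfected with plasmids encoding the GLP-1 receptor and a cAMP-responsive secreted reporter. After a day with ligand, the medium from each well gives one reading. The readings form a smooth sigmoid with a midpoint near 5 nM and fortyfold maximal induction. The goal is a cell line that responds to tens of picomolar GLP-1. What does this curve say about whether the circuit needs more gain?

Begin with one cell carrying r receptor copies and n reporter copies. At concentration c, its output is roughly n × f(c, r), where receptor abundance affects the background, range and midpoint of f. A well reports the sum:

Y(c) = Σ nᵢ × f(c, rᵢ).

After co-transfection, r and n vary enormously and tend to rise together. Heavily loaded cells therefore weigh most, even if their receptor levels suit sensing poorly. Reducing DNA moves the average but leaves a broad mixture. This is the likely, though unproven, reason that transient EC50 values can be over a hundredfold too high.

It follows that receptor copy number should be constrained before gain is judged. Integrate the receptor using a selectable Sleeping Beauty transposon, preferably with the reporter under a second marker, and select for about ten days. Expose the pool and matched transient cells to vehicle and 1 pM to 10 µM GLP-1 for 24 hours, then fit

Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h),

where h is the Hill slope. Because f is unknown, no conversion factor can replace this measurement. Add gain only if stable cells lack graded responses above the vehicle mean plus three standard deviations at target concentrations.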